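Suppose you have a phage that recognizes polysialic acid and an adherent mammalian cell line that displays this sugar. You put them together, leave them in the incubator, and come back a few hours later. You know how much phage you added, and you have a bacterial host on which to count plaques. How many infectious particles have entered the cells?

Your counts arise when you break the cells open and plate the lysate, and a particle from the surface makes the same plaque as one from inside. If outside phage is a hundred times more plentiful, leaving just 1% of it doubles your answer.

You might reach for acid or a protease, but capsids are often tougher than cells. Acid can harm the monolayer without clearing this phage, and proteases inactivate it only partly. Instead, offer it an excess of its receptor in solution. With its binding sites occupied, it washes away.

In a 24-well plate, rinse twice with medium. Now comes the step that matters most: incubate three times, five minutes each, in fresh medium containing 1 mg/mL polysialic acid, at 37 °C in 5% CO₂. Wash five times with PBS, and fix any imaging wells in 4% paraformaldehyde. Briefly trypsinize the rest, pellet in tubes at 400 × g for four minutes, and wash twice with PBS. Resuspend in 0.5 mL of 2% sodium deoxycholate, 10 mM Tris-HCl and 2 mM EDTA, pH 8.0. Allow an hour at room temperature, vortexing for ten seconds before and after.

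Every time, take matched cells through everything except lysis. Titer both, and subtract the unlysed count from the lysed count. Trust the difference only when the unlysed count is a small fraction of the other. If it is high, add competitor or rounds.

Support for this approach is narrow, and the case against acid is qualitative, so test your own system. Fluorescent phage should vanish from the surface but persist in vesicles, cells loaded at 4 °C should strip to background, and free phage should survive an hour in lysis buffer.

Finally, uptake may continue during those fifteen warm minutes, which blurs short incubations, and late counts miss phage that the cell has inactivated.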